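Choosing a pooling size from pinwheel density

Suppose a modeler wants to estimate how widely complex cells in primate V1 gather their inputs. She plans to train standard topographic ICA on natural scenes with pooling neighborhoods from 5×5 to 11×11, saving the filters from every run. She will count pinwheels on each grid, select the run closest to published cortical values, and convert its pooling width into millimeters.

The conversion assumes that the grid can stand for cortex, so examine that first. Throughout this pooling range, domains appear on the grid but dissolve when units are positioned by receptive-field center. A matching pinwheel count conceals this.

For each run, fit Gabors, exclude normalized mean absolute errors above 12.5%, and plot the centers without smoothing, coloring orientation cyclically over 180°. Compare neighbors' orientation similarity with repeated permutations of orientation across those centers. Give the same treatment to synthetic domains of equal unit density and V1-like size and scatter.

Why do the domains dissolve? Probably retinotopy is only local, letting distant, differently tuned domains cover one image location. This account is only partly tested. Scatter and sparse sampling might be enough, and decorrelation might separate similar filters. The procedure is the same whichever holds, and it identifies none of them. Nor does scrambling alone disqualify the model, since V1's behavior in this plot is not established.

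Postpone the estimate if the synthetic map fails to beat its permutations clearly. Otherwise, count pinwheels only in runs that cluster comparably to it, and drop the millimeter conversion if all fall far short.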